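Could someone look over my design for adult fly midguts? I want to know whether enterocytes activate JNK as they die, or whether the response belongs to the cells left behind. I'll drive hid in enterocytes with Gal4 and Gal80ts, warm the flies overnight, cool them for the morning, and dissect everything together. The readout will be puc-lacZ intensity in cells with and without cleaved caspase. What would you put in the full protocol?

What stands out is that every gut gets the same long pulse and the same recovery. In wing discs, that choice changes the answer. After 16 h of hid and 6 h of recovery, puc-lacZ rises in survivors but is strongly reduced in dying cells. After a 6 h pulse and equal recovery, it rises in both. This dependence isn't established for the midgut, so you need to check it before calling dying enterocytes negative.

1. Keep your overnight group, and add a group given a short pulse followed by recovery. This is the addition that matters most. The wing disc recipe is rearing at 18 °C, 6 h at 30 °C, and 6 h back at 18 °C. It isn't known to be optimal even there, so treat it as a starting point. Expect less killing.

2. Fix some guts as soon as the pulse ends, so that you compare recovery times too. Don't let these replace the recovered group. In wing discs, the end of a short pulse shows active caspases with little change in the reporter.

3. Put flies lacking hid through identical shifts. They show how much reporter is present without ablation.

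4. Mark the driver domain with GFP, and stain separately for cleaved caspase and beta-galactosidase. Use the same imaging settings throughout.

5. For each schedule, score dying and surviving cells against the matching controls. Survivors inside the domain were exposed to Hid, so their signal doesn't demonstrate a message from dying neighbors.

6. Compare which populations are labeled. Remember that a caspase-positive cell can also be dim because you looked late. In eye discs, the JNK reporter TRE-dsRed fades while many cells still stain for caspase.

If the short and overnight schedules pick out different cells, follow up with a time course and state the schedule beside every pattern. If they pick out the same cells, stay with your overnight protocol and word the conclusion for the times you tested.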